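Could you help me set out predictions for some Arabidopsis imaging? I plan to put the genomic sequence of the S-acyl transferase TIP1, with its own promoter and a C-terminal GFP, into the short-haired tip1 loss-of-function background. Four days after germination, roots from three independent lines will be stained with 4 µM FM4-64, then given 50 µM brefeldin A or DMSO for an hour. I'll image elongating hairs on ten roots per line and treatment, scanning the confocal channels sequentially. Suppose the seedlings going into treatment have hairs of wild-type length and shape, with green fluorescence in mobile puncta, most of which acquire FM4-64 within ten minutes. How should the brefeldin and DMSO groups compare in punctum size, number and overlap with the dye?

I start with a hair that has grown normally, so its TIP1-GFP is functional. Dye enters its plasma membrane and reaches most green puncta within ten minutes, which points me to the trans-Golgi network/early endosome.

When brefeldin arrives, recycling slows while endocytosis continues. Over tens of minutes, these compartments cluster, carrying both labels. Tip growth will probably stop, so I wonder whether I am still seeing the relevant cell. An hour's arrest should leave it alive and able to form aggregates, but I would select young hairs by position and cytoplasm-rich appearance in both groups, without requiring continued elongation.

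In DMSO, the hair keeps growing and passes some dye onward to late endosomes, perhaps faintly to the tonoplast. Could that erase the overlap? I doubt it, because labelled plasma membrane keeps supplying the early endosomes.

I therefore expect DMSO hairs to retain many small, mobile puncta with substantial but incomplete dye overlap. Brefeldin hairs should show fewer, larger, brighter bodies containing both GFP and FM4-64, in all three lines. Overlap should stay high or increase, although size and number should change more strikingly because the labels already coincide before treatment.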